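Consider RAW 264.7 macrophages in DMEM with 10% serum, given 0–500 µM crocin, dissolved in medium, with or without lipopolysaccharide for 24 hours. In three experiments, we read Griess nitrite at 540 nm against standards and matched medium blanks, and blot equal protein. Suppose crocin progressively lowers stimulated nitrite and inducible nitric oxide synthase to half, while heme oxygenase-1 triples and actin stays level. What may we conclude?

My first thought is that crocin is strongly coloured, so it could interfere with the Griess reading. It absorbs mainly near 440 nm, though, and the matched medium blanks account for its tail at 540 nm. Leftover colour would tend to raise apparent nitrite, and no optical artefact would lower inducible nitric oxide synthase on a blot. I can set that aside.

Next I wonder about injury, since fewer cells would make less nitrite and heme oxygenase-1 is a stress protein. For cell loss alone to explain the result, roughly half the producing cells would have to disappear. But then I would expect the synthase per unit protein to stay about the same, whereas it also halves, with actin level. That reduction is already enough to explain the nitrite, and substantial killing on top of it should push nitrite lower still. Level actin at equal loading is not itself a viability measurement, and sublethal stress could reduce an inducible protein. Still, cells tripling heme oxygenase-1 have not generally shut down protein synthesis, and crocin is a water-soluble compound given here without an organic solvent. I think toxicity is unlikely to be the main explanation, and a viable cell count at 500 µM would document that.

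I would also be tempted to connect the two protein changes, because heme oxygenase-1 can restrain inflammatory signalling. Yet they could just as well be parallel responses to crocin, and these measurements cannot distinguish the two possibilities.

I would conclude that crocin dose-dependently reduces lipopolysaccharide-stimulated nitric oxide production in these cells by up to about half, most likely by lowering the amount of inducible nitric oxide synthase, while raising heme oxygenase-1 about threefold. To claim that heme oxygenase-1 mediates the suppression, I would need to show that knocking it down or inhibiting it weakens crocin's effect.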